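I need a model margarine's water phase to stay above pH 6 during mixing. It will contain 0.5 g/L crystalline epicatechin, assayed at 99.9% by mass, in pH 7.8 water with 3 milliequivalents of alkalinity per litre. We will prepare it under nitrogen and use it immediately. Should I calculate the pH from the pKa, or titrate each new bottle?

Oxidation is the usual worry with catechins, but fresh preparation under nitrogen takes care of that.

Your calculation would treat a purchased material as identical to its named compound, which fails when unlisted components do some of the chemistry. Human sera, for instance, share a name yet destroy nucleic acid drugs at very different rates because their enzyme activities differ. Commercial green tea extract with only 20% catechins can likewise bring a water phase to about pH 4.3, two or more units below prediction, possibly through added acid.

That requires an appreciable amount of something else in the bottle. Yours contributes only 0.5 mg/L of other material. Even as pure citric acid, this would supply under 0.01 milliequivalents per litre, against your water's 3.

Go ahead and calculate from the pKa, concentration and alkalinity. You will be comfortably above pH 6, with no need to titrate the bottles.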